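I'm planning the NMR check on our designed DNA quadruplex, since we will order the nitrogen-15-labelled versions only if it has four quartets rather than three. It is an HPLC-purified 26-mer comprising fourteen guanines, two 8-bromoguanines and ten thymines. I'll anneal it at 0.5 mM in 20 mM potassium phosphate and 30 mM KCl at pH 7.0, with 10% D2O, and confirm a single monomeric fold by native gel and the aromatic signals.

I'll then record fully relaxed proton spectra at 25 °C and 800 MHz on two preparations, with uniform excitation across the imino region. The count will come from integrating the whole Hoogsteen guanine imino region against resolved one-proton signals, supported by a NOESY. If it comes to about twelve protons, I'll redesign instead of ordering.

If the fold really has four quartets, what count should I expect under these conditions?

Four quartets need sixteen guanine bases, so both of your bromoguanines would have to take part. Bromine replaces H8 and favours the syn conformation, but it leaves the N1 imino proton in place. You would therefore have sixteen Hoogsteen imino sites, despite seeing only fourteen guanine H8 signals. Bromination also makes N1 somewhat more acidic, but that should not matter in a hydrogen-bonded quartet at pH 7.0.

The D2O has a more direct effect. Besides supplying the lock, it exchanges into the imino positions, leaving about a tenth of them deuterated and invisible at equilibrium. Carbon-bound protons such as thymine H6 remain fully occupied. Against those, sixteen iminos integrate to about 14.4 and twelve to about 10.8. Annealing in that solvent should equilibrate even the protected inner quartets. A true four-quartet fold could thus look like fourteen protons, tempting you to conclude that the two bromoguanines had been left out.

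Full relaxation and uniform excitation remove the usual distortions within the imino region, while the gel and aromatic signals address mixtures and multimers. Exchange with water could still weaken the outer iminos, especially if the water is saturated, though I expect modest losses in a stable fold at 25 °C. Even a further tenth, however, would bring 14.4 down to about thirteen, uncomfortably near your redesign threshold. In the other direction, a protected thymine imino could fall in the same region, but your NOESY should help identify it.

I would expect about 14.4 against a nonexchangeable proton, or sixteen against a resolved quartet imino, and I am confident of that to within ordinary integration error. Use several sharp, resolved guanine iminos as your one-proton references, so that the deuterium fraction cancels, and use water suppression without presaturation. On that scale, order the labelled versions if the count is near sixteen, and redesign if it is near twelve.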